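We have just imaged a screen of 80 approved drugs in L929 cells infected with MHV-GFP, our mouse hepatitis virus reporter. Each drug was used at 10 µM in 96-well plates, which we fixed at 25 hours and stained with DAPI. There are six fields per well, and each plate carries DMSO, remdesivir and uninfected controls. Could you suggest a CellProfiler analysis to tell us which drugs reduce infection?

Your images capture cells partway through turning green, fusing and dying. GFP peaks at roughly 20–24 hours and then fades quickly, leaving some syncytia attached but dark. Scoring only green cells misses these, probably most in DMSO wells, and can hide real inhibition.

1. Segment DAPI nuclei without excluding large clumps, and threshold GFP against uninfected wells.
2. Build a syncytium mask from DAPI only, which is the essential step. Group close nuclei with SplitOrMergeObjects and filter by size until you recover hand-marked syncytia but almost nothing in equally dense uninfected wells.
3. Export cell number, GFP area, and syncytium count and area, normalised to imaged area.
4. Score the fraction of nuclei in either mask, counting each once. Inhibition is 100 × (DMSO − drug) / (DMSO − uninfected), using each plate's control means.
5. Measure the share of syncytia lacking GFP in each condition, because the size of the bias is not established.

Hits should resemble remdesivir, with less GFP, fewer syncytia and preserved nuclei. Retest them without virus to exclude drug-induced clumping.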